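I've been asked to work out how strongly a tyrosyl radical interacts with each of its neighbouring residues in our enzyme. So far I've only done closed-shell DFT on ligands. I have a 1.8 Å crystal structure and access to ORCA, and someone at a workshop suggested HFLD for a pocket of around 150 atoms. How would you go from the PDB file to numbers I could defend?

I'd build a cluster model, refine it with DFT, and use open-shell HFLD with local energy decomposition (LED) for the residue contributions. HFLD is feasible at 150 atoms, but learn the workflow on one radical and residue pair first.

- Prepare the structure. Inspect the density, resolve alternate conformations and keep bridging waters. Assign protonation with PROPKA, then check histidines and amide flips by eye. Remove the phenolic hydrogen for a neutral tyrosyl radical.

- Keep groups within about 4 Å of the side chain, including complete salt bridges. Cut nonpolar carbon-carbon bonds and cap with hydrogens. Without other open-shell centres, the model is a doublet.

- Optimise with r2SCAN-3c or B3LYP-D3(BJ)/def2-SVP, fixing the boundary carbons and using CPCM with a dielectric of about 4. The crystal probably contains ordinary tyrosine, so its hydrogen bonds need to relax.

- Check that the spin sits on the phenoxyl oxygen and the ortho and para carbons. The DFT spin expectation value should be near 0.75. Check the spin location again in HFLD, since its SCF can find another state.

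- Run HFLD with def2-TZVP(-f), matching auxiliary bases, RIJCOSX, and NormalPNO with TCutPairs 1e-5. Define each residue and water as a fragment, following the manual's open-shell example.

- Validate the three or four strongest contacts as isolated pairs, comparing counterpoise-corrected HFLD with DLPNO-CCSD(T)/TightPNO. Include diffuse functions for carboxylates.

- Take the Hartree-Fock part of each interaction energy from UHF by default, since only the dispersion step needs quasi-restricted orbitals. Tyrosyl is prone to spin contamination, though, so check the UHF spin expectation value for the radical and each complex. If it exceeds 0.75 by more than roughly 0.2, also compute the quasi-restricted and ROHF totals, and let your coupled-cluster pairs decide which to use throughout.

The main trap is reporting raw LED pair terms as binding energies. They exclude the large, repulsive electronic preparation energy, so report that too, or use fragment-pairwise LED, which distributes it among pairs. If the full cluster proves troublesome, isolated pair energies are a defensible fallback, though they miss cooperative polarisation.

Finally, repeat with a larger cluster and any plausible alternative protonation, and use the spread as your uncertainty. These are interaction energies, so they won't directly predict mutation free energies.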